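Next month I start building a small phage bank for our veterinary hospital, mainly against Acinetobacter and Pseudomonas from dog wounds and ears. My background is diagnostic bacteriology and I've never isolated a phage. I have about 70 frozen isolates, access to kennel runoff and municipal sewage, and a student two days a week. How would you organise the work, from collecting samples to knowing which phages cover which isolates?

I'd start with the bacteria, then isolate phages in rounds, aiming each round at whatever remains uncovered. Spend two weeks confirming identity and purity, and choose eight to ten varied, clinically important isolates per genus as hosts. Practise on Pseudomonas, which usually yields phages readily.

Raw sewage is your best source, with runoff as a supplement. Working at containment level 2, centrifuge and filter at 0.45 µm, then mix 5 ml with 5 ml of double-strength LB and 100 µl of one host culture. Shake overnight at 37°C, spin, filter and spot onto that host in 0.5% top agar. Include host-only cultures, since prophages and pyocins also cause clearing.

Purify through three single-plaque rounds, make lysates of at least 10^9 PFU/ml, and store at 4°C with glycerol backups at minus 80°C. Give your student consecutive days so they can plate and then read.

Spot each phage on all isolates of its genus, then confirm hits by dilution series, counting those giving plaques as covered. Expect Acinetobacter to need more rounds and fresh sewage samples, because its phages tend to be capsule specific.

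Lawns can miss A. baumannii hosts, so before another round, grow uncovered isolates in broth with each phage at 10^4 PFU/ml for three days, transferring 1:100 daily. Titre on a host where it plaques. Counts well above phage-only and host-only controls show replication. Record these separately and check growth suppression before counting them as covered.

Allow four to six months for 20 to 30 phages and a coverage matrix. Before any clinical use, sequence the keepers to exclude duplicates, temperate phages, and toxin or resistance genes.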